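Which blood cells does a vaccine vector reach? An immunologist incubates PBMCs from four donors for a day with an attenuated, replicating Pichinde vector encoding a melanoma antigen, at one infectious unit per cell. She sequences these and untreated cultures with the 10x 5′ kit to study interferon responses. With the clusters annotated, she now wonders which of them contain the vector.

Arenavirus RNAs have no poly(A) tails, yet the kit's ordinary oligo-dT primer captures them readily. Starting again with custom primers would therefore waste libraries that should already hold the answer. Add the vector's NP, GP, L, Z and antigen coding sequences to the human reference as genes, and realign every sample. Within each donor and cell type, calculate the share of cells with any vector count. Expect roughly a third of monocytes, very few lymphocytes and no untreated cells. Detection shows that vector RNA is present, but does not prove productive infection.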